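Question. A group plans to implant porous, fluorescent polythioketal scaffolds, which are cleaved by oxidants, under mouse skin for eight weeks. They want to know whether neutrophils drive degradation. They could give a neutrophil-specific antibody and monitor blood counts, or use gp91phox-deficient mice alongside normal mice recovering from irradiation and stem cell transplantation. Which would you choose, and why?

Model answer. The first design assumes that a tool covers its entire target population. Members that evade it go on functioning unobserved, so the population is undervalued. Similarly, some grafted human neurons lose their fluorescent label, and recording only bright cells may understate what the graft can do.

Here the evaders would be neutrophils reaching the scaffold despite nearly empty blood. Hyaluronic acid gels degrade almost normally after depletion, probably through such cells, yet persist when the oxidative burst is disabled. For polythioketal this is only a suspicion, but a null result could wrongly exclude neutrophils.

I would choose the second design, because continued degradation after depletion cannot show that other cells are responsible. Match the oxidase-deficient mice to controls for sex and background. In transplanted mice, count scaffold neutrophils during any plateau and when fading starts. If functional neutrophils are key, scaffolds should persist without the oxidase and begin degrading as neutrophils recover. Both interventions affect other phagocytes, so proving specificity would require neutrophil-restricted deletion or rescue with normal neutrophils.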